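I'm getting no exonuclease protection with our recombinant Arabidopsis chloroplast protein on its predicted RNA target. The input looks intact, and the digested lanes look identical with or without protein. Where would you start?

I'd start with a gel shift in your exact digestion buffer, because you first need to know whether the protein binds this RNA under those conditions. Use about 0.1 to 1 nM labelled RNA, protein from 1 nM to 1 µM, and an unrelated RNA as a control. No shift points to the first two causes below, while a specific shift points to the last two.

1. The protein is inactive or the buffer prevents binding. Recombinant chloroplast RNA-binding proteins often aggregate, even when apparently soluble. Check that the construct lacks the transit peptide, and use the non-void peak from gel filtration. An MBP fusion expressed at 16 to 18 °C often helps. An A260/A280 near or above 1 suggests bound bacterial RNA, so add a 1 M NaCl wash. If it binds only in another buffer, try digesting in that.
2. The predicted site is wrong, incomplete or folded. Heat and snap-cool the RNA before adding magnesium, and try a longer native fragment. Look in published chloroplast small RNA data too, since these proteins often leave footprints that mark the real site.
3. The digestion overwhelms the complex. Prebind for 20 minutes at 25 °C with saturating protein, titrate the enzyme over a hundredfold range, and sample at 2, 5, 15 and 30 minutes. Work at the lowest dose that clears naked RNA.
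4. The protected fragment is invisible. Use a 5′ label with a 3′ exonuclease, and a 3′ or body label with a 5′ exonuclease, or the label is removed before the enzyme reaches the protein. Leave about 20 unstructured nucleotides for loading, and keep fragments of 15 to 25 nt on the gel.

If you use PNPase, a loading tail may let it push the protein off. Some chloroplast proteins stall it well, so check with an RNA ending 0 to 1 nt after the site, scoring full-length survival against a nonbinding control.

If the protein binds specifically but still gives no protection, try an exonuclease of the opposite polarity, then RNase T1 or RNase I footprinting, since not every binder is a barricade. If well-behaved protein won't bind, RNA immunoprecipitation from chloroplast extract is the best route to its real target.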